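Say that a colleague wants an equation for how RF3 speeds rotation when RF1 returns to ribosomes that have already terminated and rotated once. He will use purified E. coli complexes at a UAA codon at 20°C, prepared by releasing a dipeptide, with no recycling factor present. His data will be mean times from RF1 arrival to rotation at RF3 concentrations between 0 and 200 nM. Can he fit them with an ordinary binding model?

Each measured interval begins with RF1 on a nonrotated ribosome, which may or may not also hold RF3. Treat RF3 binding as a rapid equilibrium with dissociation constant K. The fraction with RF3 bound is then:

f = [RF3] / (K + [RF3])

Let rotation occur at rate k0 without RF3 and k3 with it. The overall rate is the weighted average, k0·(1 − f) + k3·f, and its reciprocal is the mean wait:

τ = (K + [RF3]) / (k0·K + k3·[RF3])

This runs from 1/k0 in the absence of RF3 down to 1/k3 at saturation.

An additional term, 1/ka, is needed when the interval starts with RF1's first binding to a ribosome still carrying a very short peptide. That term is worth about 30 s at 20°C, far more than peptide release takes. Our colleague's ribosomes, however, have their first termination and rotation behind them. Their rebindings lack that delay, and rebinding is exactly what he wants to describe.

The ordinary model is therefore the right one. He should fit his means to it as written and report K, k0 and k3.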